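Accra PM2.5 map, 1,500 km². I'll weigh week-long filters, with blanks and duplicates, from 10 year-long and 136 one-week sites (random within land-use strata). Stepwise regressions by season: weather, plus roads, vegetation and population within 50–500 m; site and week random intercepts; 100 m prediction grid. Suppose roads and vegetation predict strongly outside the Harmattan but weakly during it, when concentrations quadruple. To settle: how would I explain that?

I start with what lands on a filter, which is regional background plus a local contribution. The Harmattan brings Saharan dust across the whole city, largely regardless of roads or vegetation within 500 m. As a rough illustration, a roadside increment of 10 µg/m³ on a background of 20 is a 50% contrast, but on a background of 100 it is only 10%. Coefficients would shrink in a log model, while in an untransformed model they could stay similar but explain much less of the variation.

Could spatially correlated errors have exaggerated the associations outside the Harmattan? Neighbouring sites may share unmeasured burning, and independent site intercepts would not capture that. Still, 146 sites over 1,500 km² gives a characteristic spacing of roughly 3 km, well beyond the buffers, although some will be closer. Week intercepts also absorb citywide episodes. Remaining correlation would mainly narrow the intervals too much, and it would have to be strong and aligned with land use to manufacture this pattern. I would inspect a residual variogram, but I doubt it is the explanation.

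I also consider that most sites are measured only once, so the seasonal models use different locations, probably fewer during the Harmattan. Stepwise selection could then drop a real predictor. Stratified random siting limits systematic differences, and the ten permanent sites help separate dusty weeks from dirty places. Fitting the same predictors in both seasons would show whether the slopes shrink or just become less precise.

I would explain the result as regional dust overwhelming the relative contribution of local sources during the Harmattan, with local land use shaping the map for the rest of the year. It does not imply that traffic pollution falls. I would report road and vegetation contrasts in both µg/m³ and percentages, expecting the absolute contrasts to persist much better.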